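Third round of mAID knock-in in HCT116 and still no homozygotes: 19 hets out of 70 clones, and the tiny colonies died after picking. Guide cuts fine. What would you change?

My best bet is that the tagged protein can't support growth, and the dying colonies were your homozygotes. With 19 hets in 70, editing is working, so I'd change the design before screening more.

1. If the cells express wild-type OsTIR1, suspect degradation without auxin first. Switch to OsTIR1(F74G), inducing with about 1 µM 5-Ph-IAA, or tag in cells without TIR1 and add it afterwards. Auxinole during selection is a stopgap.
2. If TIR1 is absent or already F74G, the tag probably impairs function or lowers protein levels by itself. Move it to the other terminus, add a flexible linker and drop any fluorescent protein. A retained selection cassette can also lower expression.
3. Less likely, you're just missing double integrations. Cotransfect neomycin and hygromycin donors and select for both, making sure neither can be recut.

Before rebuilding, blot a few hets with an antibody against the native protein and sequence their untagged allele. A weak tagged band that recovers with auxinole indicates leaky degradation. If it stays weak, or the cells lack TIR1, suspect the insertion itself, which changing TIR1 won't fix. If the second allele is always intact or in frame despite cutting within coding sequence, the tagged copy probably isn't sufficient. Healthy clones with a true null second allele point to efficiency instead.

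Next round, give tiny colonies an extra week and pick into conditioned medium, saving some cells for PCR. If neither terminus works, try an internal loop, or knock out the gene over a degron-tagged cDNA.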